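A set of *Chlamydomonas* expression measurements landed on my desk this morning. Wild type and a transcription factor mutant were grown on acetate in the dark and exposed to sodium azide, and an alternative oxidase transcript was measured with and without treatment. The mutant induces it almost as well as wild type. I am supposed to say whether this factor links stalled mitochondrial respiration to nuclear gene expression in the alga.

Induction by a compound reflects every route it activates, so a second route can conceal loss of the respiratory relay. I do not know whether azide has one here. I will compare it with antimycin A and myxothiazol, dividing the mutant's linear increase over baseline by the wild type's. Low retention with both selective inhibitors would implicate the factor. I will also treat cells lacking Complex IV with azide. Induction above their own baseline would reveal another route. Until then, I can only call the azide response largely independent of this factor.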